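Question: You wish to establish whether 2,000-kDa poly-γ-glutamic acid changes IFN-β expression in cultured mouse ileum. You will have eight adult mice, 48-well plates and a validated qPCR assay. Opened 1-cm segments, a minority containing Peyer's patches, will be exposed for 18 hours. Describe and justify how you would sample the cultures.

Model answer: A conclusion about the whole tissue will rest on whatever is recovered after a long incubation. Recovery favours large, coherent material, and if small or loose material differs biologically, the measurement shifts towards the part that was easiest to collect.

Leaf vesicle preparations illustrate the danger. A medium-speed pellet, easily dismissed as debris, can yield most of the vesicle-associated microbial protein, probably because it contains larger coated compartments.

Here the easily dismissed fraction is spent medium, into which villi detach overnight. Reasoning alone cannot say which fraction responds, since that depends on the stimulus. For this one, limited evidence places the detectable IFN-β increase in shed villi. Extracting only segments would therefore risk declaring responsive tissue unresponsive.

I would pair treated and control segments within each mouse, keeping patch-bearing and patch-free types distinct because villi from the former can respond more. At harvest I would chill the plate and use a wide-bore tip to combine the medium with PBS rinses of segment and well. I would pilot a five-minute spin at 500 × g and 4 °C, extending it if fragments remained suspended. I would lyse pellets immediately, homogenise walls separately, and calculate fold changes for each fraction and segment type, with mice as replicates.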